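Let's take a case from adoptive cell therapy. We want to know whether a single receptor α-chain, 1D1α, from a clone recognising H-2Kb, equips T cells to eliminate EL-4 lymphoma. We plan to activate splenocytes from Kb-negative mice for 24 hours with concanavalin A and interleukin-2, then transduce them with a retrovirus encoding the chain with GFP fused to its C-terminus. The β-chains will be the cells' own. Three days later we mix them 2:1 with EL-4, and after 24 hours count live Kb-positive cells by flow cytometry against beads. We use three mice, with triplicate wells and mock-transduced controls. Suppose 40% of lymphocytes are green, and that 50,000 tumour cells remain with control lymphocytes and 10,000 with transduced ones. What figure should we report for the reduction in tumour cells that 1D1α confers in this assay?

Let's follow an EL-4 cell from the well to the count. It can divide, die, or survive and be missed, so after 24 hours we measure the net result of growth and killing. The beads correct for the volume sampled, provided we resuspend the wells thoroughly. Some tumour cells will fall to the mice's own alloreactive T cells or to nonspecific killing after activation, but the mock wells include those losses.

Next we have to recognise each survivor by its Kb, and that label can travel. T cells pull membrane and MHC off their targets, so transduced cells could turn Kb-positive and be counted as tumour. If 5,000 slipped into our gate, a true 90% reduction would read as 80%. However, borrowed Kb usually gives much dimmer staining than EL-4's own, and scatter and GFP help us separate the cells. Conversely, survivors would have to lose nearly all their Kb to escape the gate, which is unlikely within a day. With a sensible gate, both errors should be small.

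Now let's follow the α-chain. Could GFP stop it folding, pairing or signalling? The tag sits on the cytoplasmic end, across the membrane from the domains that pair with β and bind antigen, and signalling runs through CD3. It might lower surface expression somewhat, but a disabled chain would not explain a fivefold drop in tumour cells. Any impairment would tend to understate the untagged chain's activity.

Finally, only 40% of our lymphocytes are green, and only some of those will have a suitable β-chain. We shouldn't scale up for that, because each effector can kill repeatedly and survival isn't linear in effector number.

So we calculate 1 − 10,000/50,000 and report an 80% reduction in live EL-4 cells relative to mock-transduced lymphocytes, at 24 hours and a 2:1 total lymphocyte-to-target ratio, with 40% expressing 1D1α-GFP.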